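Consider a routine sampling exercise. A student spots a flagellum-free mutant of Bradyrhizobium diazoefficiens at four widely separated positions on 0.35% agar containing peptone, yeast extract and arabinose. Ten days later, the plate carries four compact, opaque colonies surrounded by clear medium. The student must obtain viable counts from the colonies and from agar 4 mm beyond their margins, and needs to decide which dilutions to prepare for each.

Colonies like these form as cells divide near the point of inoculation and accumulate there. Whether the surrounding agar is also populated depends on their ability to travel. Swimming B. diazoefficiens can reach about 10⁷ CFU/ml in clear agar 4 mm out, far above what a steep decline from the visible margin predicts. This mutant has no flagella, however, so the ordinary reading applies: the cells are essentially where the growth is visible, and the outer sample should contain few or none.

Collect the outer sample first, using a fresh tip. Add 100 µl of agar to 900 µl of sterile diluent, vortex for 30 seconds, shake for 10 minutes and vortex again. Plate triplicate 20 µl drops of this 10⁻¹ suspension without further dilution. Disperse colony material in the same way, but dilute it serially to 10⁻⁸.

Count after about five days, and calculate CFU/ml as colonies divided by the product of plated millilitres and total dilution. If all three outer drops are blank, report the result as below the detection limit of roughly 170 CFU/ml.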